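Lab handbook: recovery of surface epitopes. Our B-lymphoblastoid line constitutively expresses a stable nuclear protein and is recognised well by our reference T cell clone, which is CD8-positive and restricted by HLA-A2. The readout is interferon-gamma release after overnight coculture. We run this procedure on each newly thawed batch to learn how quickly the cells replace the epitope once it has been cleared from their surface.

Class II epitopes can withstand brief acid washes and call for 20 minutes at pH 3.1 on ice. HLA-A2 is class I, so use the ordinary wash.

1. Expose cells to cold citrate/phosphate buffer, about pH 3, for one to three minutes, which dissociates class I complexes.
2. Neutralise, wash and reculture promptly to preserve viability.
3. Fix samples immediately and at intervals, so that recovery cannot continue during coculture.
4. Subtract antigen-negative background and divide by the similarly corrected untreated response. A starting value near zero confirms removal.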